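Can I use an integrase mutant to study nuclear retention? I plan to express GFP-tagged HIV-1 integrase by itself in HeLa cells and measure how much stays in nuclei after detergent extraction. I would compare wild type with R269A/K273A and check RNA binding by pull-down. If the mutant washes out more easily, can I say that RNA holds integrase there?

Most people would first confirm RNA loss and add LEDGF as a specificity control. However, R269A/K273A also loses the nuclear protein INI1, possibly because INI1 and RNA contact the same residues, and good LEDGF binding can coexist with that loss.

Pull down INI1 in triplicate at subsaturating input, using equal amounts of your full-length mutant, wild type, W235F (which binds) and W235E (which fails). Expect yours to fail too. Unless independent evidence implicates RNA, report any easier extraction as showing that this region contributes to nuclear retention.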